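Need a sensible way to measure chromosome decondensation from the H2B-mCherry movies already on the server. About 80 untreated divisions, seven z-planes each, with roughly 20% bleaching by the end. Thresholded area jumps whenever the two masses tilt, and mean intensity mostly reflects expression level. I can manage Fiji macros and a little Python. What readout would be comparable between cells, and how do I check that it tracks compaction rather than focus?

Use the coefficient of variation (SD divided by mean) of chromatin pixel intensities. It falls as chromatin decondenses and largely cancels expression level and bleaching.

1. Subtract background, then segment each daughter mass in 3D, avoiding projections because they are sensitive to tilt.
2. Erode the mask slightly and calculate the CV from unsmoothed pixels, excluding saturated cells.
3. Align to anaphase onset and normalise to each cell's late G1 plateau. Early, tightly packed masses can look uniform, so also plot 90th percentile intensity divided by total intensity.
4. Test focus by recalculating one plane above and below the sharpest. That change should be much smaller than the decondensation signal.
5. Check that neighbouring interphase nuclei stay flat, which catches drift and bleaching noise, and drop masses that leave the stack.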